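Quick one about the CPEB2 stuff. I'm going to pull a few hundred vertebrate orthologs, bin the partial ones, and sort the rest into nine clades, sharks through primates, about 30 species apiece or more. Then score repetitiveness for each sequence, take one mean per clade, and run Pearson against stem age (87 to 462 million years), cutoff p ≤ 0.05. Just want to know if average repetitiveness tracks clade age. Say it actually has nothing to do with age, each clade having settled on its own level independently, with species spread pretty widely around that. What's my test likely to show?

I start by counting what goes into the test: nine means against nine ages, so seven degrees of freedom. For a two-sided p of 0.05, the correlation has to reach about 0.67 in either direction.

My first worry would be shared ancestry, because related clades can resemble one another and inflate false positives. But the premise is that each clade settled on its level independently, which removes that problem here. Relatedness within a clade only makes its mean less precise.

Then I wonder whether averaging away the wide species scatter could manufacture a trend. With 30 species, the sampling error of each mean is roughly a fifth of the within-clade standard deviation, and it has no reason to line up with age. Averaging can make r look larger than it would across individual species, but the nine-point threshold already allows for that. Unequal precision or uneven age spacing would need to be paired with very unequal variances or badly skewed means to shift the error rate much, and nothing here suggests that.

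So I expect a nonsignificant result about 95% of the time, with a false positive about 5% of the time, as intended. The r itself won't necessarily be near zero: its standard deviation is about 0.35, so values like +0.3 or −0.4 would be unremarkable. The test suits the question under this scenario, though with nine clades a null result wouldn't exclude a moderate real trend.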